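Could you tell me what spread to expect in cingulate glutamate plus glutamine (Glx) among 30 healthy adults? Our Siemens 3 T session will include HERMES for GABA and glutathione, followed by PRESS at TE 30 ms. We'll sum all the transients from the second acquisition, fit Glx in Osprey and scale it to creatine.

Summing everything and fitting a crowded spectral region can disappoint when the target has faded, probably because it becomes hard to tell from its neighbours. That is the suspected trouble with HERMES at TE 80 ms. Its sum can give more variable adult Glx than its GABA difference spectrum, sometimes tied to linewidth, and neither reliably reproduces short-TE rankings, with or without rescaling. Reports are mixed, so people relying on those estimates should check them locally.

The transients you're summing, though, come from PRESS at 30 ms. The long-echo weakening is absent, and this is already the preferred Glx measurement. Expect a between-subject coefficient of variation of roughly 6–8% as a planning figure. Sum, fit and scale as you intended, and report that value as your primary Glx result.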